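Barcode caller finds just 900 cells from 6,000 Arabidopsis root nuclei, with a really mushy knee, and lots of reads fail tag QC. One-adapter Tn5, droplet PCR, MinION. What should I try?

Start with the tag failures, because losing those reads can sink real nuclei into the background. Rebasecall in super-accuracy mode with trimming off, search both orientations, and accept one unambiguous barcode with one or two edits. Where both ends are readable, let the barcodes correct each other. Expect their UMIs usually to match too, probably because one-adapter strands fold back and copy their own tags, so make sure QC accepts both matching and different UMIs. Then inspect a few hundred remaining failures. Tags with little insert indicate primer dimers, which need another bead cleanup, while internal adapters indicate joined reads that need splitting.

Next, plot unique nuclear fragments against TSS enrichment per barcode, including both organelle genomes in your reference. Many enriched barcodes with few fragments and little duplication mean you need more depth, probably on PromethION. Even ten million reads gives under 1,700 per input nucleus before losses.

Poor enrichment or high organellar content instead suggests damaged nuclei and ambient DNA. Chop fresh roots gently on ice, filter at 20 to 30 microns, and clean up by Percoll gradient or DAPI sorting. Count with DAPI too, since root debris inflates counts.

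If your droplets can hold several barcodes, one nucleus may be split among them, which also blurs the knee. Merge barcodes that repeatedly appear on opposite ends of the same reads before calling cells. Use reads with different UMIs for this, since a self-copied tag can't link two barcodes.

If the knee stays soft, call cells on fragments and enrichment together, starting around 500 fragments. Expect well under 6,000 even from a good run, since capture is incomplete.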